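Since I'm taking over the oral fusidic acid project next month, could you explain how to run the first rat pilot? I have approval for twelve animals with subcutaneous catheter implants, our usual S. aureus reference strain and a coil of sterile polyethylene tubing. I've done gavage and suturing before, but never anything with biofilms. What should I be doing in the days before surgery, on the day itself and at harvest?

Use this pilot to establish that the infection persists and that oral dosing gives useful drug levels. Fusidic acid exposure is poor in rodents compared with people, so a negative result without plasma levels would tell you little. I'd allocate four rats each to a pretreatment baseline, vehicle and drug, checking that your approval covers the dosing and blood sampling.

- In the preceding week, acclimatize the rats, measure your strain's MIC and arrange the plasma assay. Get the project's formulation and any exposure data before agreeing a dose with the vet. Rehearse colonization and recovery in vitro until replicate pieces agree within about half a log.
- The day before, cut 1 cm segments aseptically, with spares, and start an overnight culture. Split each segment lengthwise, because intact tubes have no flow under the skin and plug with tissue and immune cells, which can shelter bacteria from the drug. Don't autoclave polyethylene, because it deforms.
- On the day, incubate segments in about 10^6 CFU/mL in tryptic soy broth for two hours at 37 °C, submerged and free of bubbles. Rinse, keep them moist and count three for the starting load. Under anaesthesia with analgesia, implant the approved number, ideally two or three, in separate dorsal pockets well away from the incision. Lay each with its opened lumen facing down against the tissue, and check that none has flipped before closing.
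- At 48 to 72 hours, harvest the baseline group and start gavage in the others, provisionally twice daily for five days. Take plasma about an hour after a dose and just before the next. Check weights and wounds daily against your humane endpoints.
- Harvest 18 to 24 hours after the last dose, noting orientation and any plugging. Rinse each segment, place it in 1 mL PBS, sonicate in a bath for five to ten minutes, vortex and plate dilutions. Also plate on agar containing fusidic acid at four times the MIC, since resistance emerges readily with monotherapy.

Average the log counts within each rat, and expect four per group to reveal only large effects. If vehicle counts collapse, fix the model first. If they hold but drug levels are inadequate, remembering that fusidic acid is heavily protein bound, revisit the route or species before using more animals. How much splitting helps with this drug in rats is uncertain, so if levels are adequate but counts don't fall, check for flipped or plugged pieces before concluding that the biofilm is tolerant.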